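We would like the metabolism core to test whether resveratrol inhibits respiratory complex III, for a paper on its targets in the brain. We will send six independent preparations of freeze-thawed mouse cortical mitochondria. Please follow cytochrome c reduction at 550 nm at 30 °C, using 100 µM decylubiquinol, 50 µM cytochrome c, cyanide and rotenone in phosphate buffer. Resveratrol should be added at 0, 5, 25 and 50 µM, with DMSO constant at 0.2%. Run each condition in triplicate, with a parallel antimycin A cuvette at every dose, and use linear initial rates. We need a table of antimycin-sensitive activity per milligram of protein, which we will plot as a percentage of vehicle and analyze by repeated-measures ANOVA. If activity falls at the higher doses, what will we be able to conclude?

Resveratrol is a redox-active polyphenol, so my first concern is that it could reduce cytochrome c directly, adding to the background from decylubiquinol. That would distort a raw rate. It could distort the subtracted rate too, so I need to ask which of the two cuvettes would be responsible for a fall. At 50 µM, resveratrol is equimolar with cytochrome c, and any side reaction shares its substrates with the enzyme. If that reaction carries more electrons when antimycin blocks the enzymatic route, the blank overestimates the background in the working cuvette. We would then subtract too much, increasingly so with dose, and could produce a convincing inhibition curve from an unaffected enzyme.

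You could not conclude inhibition from the percentages alone. We will send the total rate, the antimycin-insensitive rate and their difference, and I would plot all three in the same units, with confidence intervals for the changes from vehicle across the six preparations.

If the total declines while the insensitive rate holds, inhibition is supported. If the loss comes from a rising insensitive rate, report probable assay interference. In that event, I would check quinol-driven oxygen consumption without cyanide or added cytochrome c interference in mind before making any claim about catalysis.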